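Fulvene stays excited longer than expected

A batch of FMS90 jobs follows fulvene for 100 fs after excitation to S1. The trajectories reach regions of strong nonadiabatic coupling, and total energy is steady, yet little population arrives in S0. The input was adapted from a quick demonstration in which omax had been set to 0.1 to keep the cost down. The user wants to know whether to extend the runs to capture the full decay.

The telling detail is omax = 0.1. Any back-propagated child that overlaps an existing function by more than that is discarded, so population may have nowhere to go. Longer runs will not restore those children. Jumping to 0.9 can also stall transfer, because the same number is the minimum overlap a newborn child needs with its parent.

Restart from the original initial conditions with omax between 0.4 and 0.6, and verify that the decay holds steady across that span. Steady energy says nothing about missing spawns.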